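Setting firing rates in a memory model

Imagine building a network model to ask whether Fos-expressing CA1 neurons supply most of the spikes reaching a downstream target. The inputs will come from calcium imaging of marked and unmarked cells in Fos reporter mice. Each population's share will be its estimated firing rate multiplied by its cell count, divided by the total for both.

The model could understate the marked population's share. In Cal-590-loaded CA1 slices, marked cells produce smaller peak ΔF/F than unmarked cells firing the same spikes. Whether this carries over to genetically encoded indicators in vivo remains open.

Before assigning rates, patch and image both populations in several mice under the experiment's conditions, evoke known spike counts, and measure each population's signal per spike. Share a scale only if they match closely. Electrically recorded rates can go straight into the model. With neither source, report fluorescence and withhold the estimate of spike share.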